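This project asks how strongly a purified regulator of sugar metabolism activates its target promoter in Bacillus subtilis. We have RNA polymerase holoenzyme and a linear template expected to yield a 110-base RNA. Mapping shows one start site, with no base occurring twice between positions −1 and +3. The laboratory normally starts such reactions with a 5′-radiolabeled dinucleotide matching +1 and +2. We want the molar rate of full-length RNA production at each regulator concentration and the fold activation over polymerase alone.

We will use the customary dinucleotide. A different primer would merit consideration if the start site contained a run of one base, allowing pairing in adjacent registers. That occurs at the human mitochondrial light-strand promoter, where the dimer slips or is converted to a dead end, and the 5′-phosphorylated +1 to +3 trimer is preferable to both the dimer and the shifted trimer. Our promoter has four distinct bases from −1 to +3, so a one-base shift in either direction would mispair the primer. The analysis will therefore follow the routine procedure.

1. We will confirm the 110-base product against size markers, using labeled dinucleotide and all four unlabeled NTPs. A reaction lacking template will define the background.
2. We will titrate the dinucleotide with and without regulator, then choose a concentration on the plateau for both that leaves most primer unextended. This prevents primer supply from capping the activated signal.
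3. We will collect time courses for basal and activated reactions and restrict later sampling to the period when both are linear.
4. We will vary the regulator from zero through saturation, holding polymerase, template, NTPs and the volume of protein storage buffer constant. The series will be assembled independently on three days.
5. We will resolve quenched samples on denaturing gels that retain the free dinucleotide, and image them without saturating the detector.
6. We will calculate product concentration as total dinucleotide concentration × full-length counts ÷ total lane counts. The slope against time will give the production rate, which will also be expressed per template.
7. We will divide each rate by the same day's rate without regulator, and report the individual ratios with their geometric mean.

These rates will describe dinucleotide-primed RNA only, since transcripts initiated with an unlabeled NTP are invisible in this assay.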